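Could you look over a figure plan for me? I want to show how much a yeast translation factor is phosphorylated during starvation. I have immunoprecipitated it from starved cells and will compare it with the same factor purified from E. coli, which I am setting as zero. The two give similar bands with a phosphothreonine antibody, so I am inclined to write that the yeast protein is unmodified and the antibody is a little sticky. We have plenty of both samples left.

That sentence could declare the yeast protein unmodified when both samples actually carry phosphate. E. coli can phosphorylate foreign proteins on serine, threonine and tyrosine, including those without kinase domains. We have little evidence on how commonly it does so, which is why your zero must be measured.

1. Above all, analyse the exact reference batch on your blot by mass spectrometry, searching all three residues. Run the yeast sample alongside it, and treat each band separately. Phosphopeptides establish real modification, while gaps in coverage settle nothing.

2. Blot both samples with and without lambda phosphatase. Fading supports genuine phosphate. A band that stays does not prove stickiness, because removal can be incomplete, so treated protein is not automatically a zero either.

3. Divide each unsaturated phospho-signal by the amount of factor. If the reference carries phosphate, do not subtract it as antibody background.

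4. To measure the starvation response, subtract the normalised value for fed yeast from that for starved yeast, using independent cultures. Never list sites found only in the bacterial material as yeast sites.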